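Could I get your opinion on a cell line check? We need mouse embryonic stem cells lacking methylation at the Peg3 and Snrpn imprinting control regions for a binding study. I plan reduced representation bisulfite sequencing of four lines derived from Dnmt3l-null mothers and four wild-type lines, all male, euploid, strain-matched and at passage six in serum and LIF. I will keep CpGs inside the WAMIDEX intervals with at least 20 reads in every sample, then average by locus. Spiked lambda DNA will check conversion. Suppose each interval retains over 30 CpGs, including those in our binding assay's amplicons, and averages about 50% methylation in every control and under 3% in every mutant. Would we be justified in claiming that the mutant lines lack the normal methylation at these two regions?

Your evidence for missing methylation will be thymines where the reference has cytosines, so it matters whether those could arise at a normally methylated locus. Incomplete conversion works in the opposite direction, making DNA look more methylated, and lambda checks for it. Excessive conversion or preferential amplification of unmethylated molecules could lower the estimate, but the controls give the expected 50% at the very same sites. Inherited C-to-T differences could not plausibly account for over thirty CpGs per locus in strain-matched lines.

Could the methylated maternal copies be present but go unsampled? MspI, the usual enzyme for this method, cuts regardless of CpG methylation, and your controls show that methylated fragments are recovered. Losing the maternal chromosome would leave only the unmethylated paternal copy, but your lines are euploid. Small deletions or paternal disomy could escape a chromosome count, yet they would have to affect both loci in all four mutants and spare every control. That is far less plausible than the expected failure of oocytes lacking DNMT3L to establish these imprints.

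Reduced representation covers only part of each interval, and an average can conceal local differences. Here, however, you compare identical CpGs at good depth in every sample, including those in your binding amplicons, and a mean below 3% leaves very little room for a normally methylated patch. Imprints can also erode in culture, but the lines share sex, passage and medium, and every control retains the normal level. Offspring of these mothers can occasionally carry a maternal imprint anyway, which is a good reason to measure each line, as you are doing.

You are claiming only that methylation is missing at two regions, so you do not need to show that the rest of the genome is unaffected or to assign reads to parental alleles. With near-zero values, neither allele can be appreciably methylated. On those results I would be very confident that the mutant lines lack the normal methylation at Peg3 and Snrpn. Run the check as planned and use them for the binding study.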